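An immunologist would naturally assume that a cell type's standard marker finds all its members. Yet one subset of Thetis cells, in young mouse lymph nodes, makes so little of the marker RORγt that requiring it excludes many real members. A boundary drawn around conspicuous members excludes the faint ones.

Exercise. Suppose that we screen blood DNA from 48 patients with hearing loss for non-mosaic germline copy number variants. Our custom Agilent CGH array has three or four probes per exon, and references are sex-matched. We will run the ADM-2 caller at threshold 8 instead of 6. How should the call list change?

Solution. Here too, one cutoff judges everything, so real cases with little signal will go first. The score corresponds to marker brightness, and single-exon variants to the dim cells. Because it grows with amplitude times the square root of probe count, a real three-probe change may barely clear 6 while a long, shallow artifact clears 8. Expect to lose perhaps half the true calls, with little improvement in precision.

Unlike the marker requirement, the score can stay, provided that it is lenient. Call at 6, keeping intervals of two or more probes with an absolute mean log2 ratio above 0.3. Require a third of the probes, and two in a three-probe call, to reach +0.5 for gains or −0.8 for losses. Then inspect every profile by eye.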